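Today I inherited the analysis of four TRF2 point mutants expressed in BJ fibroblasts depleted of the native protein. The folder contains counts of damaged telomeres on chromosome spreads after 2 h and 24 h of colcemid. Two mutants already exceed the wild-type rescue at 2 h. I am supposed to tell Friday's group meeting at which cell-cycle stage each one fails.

I can't assign those early foci yet. Calling them inherited assumes that mitotic deprotection still takes about four hours, and changing one TRF2 residue can apparently shorten that wait. I'll score untreated interphase nuclei for all four alleles and calculate mutant minus wild-type rescue separately for nuclei and spreads. Knockdown alone must raise the nuclear count, and rescue must suppress it. Normal nuclei alongside raised 2 h counts would then indicate accelerated mitotic deprotection. Raised nuclear counts would mean that at least some foci may have been carried into mitosis.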